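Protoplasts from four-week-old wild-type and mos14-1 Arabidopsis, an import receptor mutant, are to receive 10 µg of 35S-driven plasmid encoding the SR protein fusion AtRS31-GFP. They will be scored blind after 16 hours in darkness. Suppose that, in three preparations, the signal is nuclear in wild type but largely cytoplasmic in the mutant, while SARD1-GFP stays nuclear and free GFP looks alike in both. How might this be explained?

The most likely explanation is that MOS14 is the import receptor that carries AtRS31 into the nucleus. When it is impaired, newly made AtRS31-GFP remains largely in the cytoplasm, while proteins that use other import routes still arrive normally.

SR proteins are splicing factors with a domain rich in arginine and serine. Receptors of the transportin-SR family, to which MOS14 belongs, recognise this domain, usually in its phosphorylated form, carry the protein through the nuclear pore, and release it on binding Ran-GTP. The fusion is roughly 60 kDa, so it enters only slowly by diffusion and depends on active transport to become concentrated in the nucleus.

The controls show that the defect is selective. SARD1 is a nuclear protein outside the SR family, and its normal localisation means that mutant protoplasts have intact nuclei and working import by other receptors. Free GFP, which diffuses between cytoplasm and nucleus, shows that the tag itself behaves alike in both genotypes.

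Could strong 35S expression simply overload import and leave the excess in the cytoplasm? Both genotypes receive the same amount of the same plasmid for the same time, and wild-type cells keep the fusion nuclear under that load. Overload alone would require much higher expression in the mutant in all three preparations, and the similar free GFP signal gives no hint of that. Protoplast isolation and the 16 hours of darkness are likewise shared.

The result therefore shows that efficient nuclear accumulation of AtRS31 requires MOS14, as expected for a cargo of this receptor. A shortage of SR proteins in the nucleus would in turn be expected to alter the splicing of transcripts that depend on them.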